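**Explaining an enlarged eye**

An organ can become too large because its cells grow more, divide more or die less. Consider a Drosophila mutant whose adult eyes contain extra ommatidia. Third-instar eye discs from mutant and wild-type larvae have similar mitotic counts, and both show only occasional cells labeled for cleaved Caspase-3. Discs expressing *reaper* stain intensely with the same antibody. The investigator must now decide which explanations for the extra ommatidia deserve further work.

Most investigators would first cross off reduced death, reasoning that the wild type has almost none to lose. Yet Caspase-3 staining can overlook normal apoptosis while responding well to *reaper* expression. Two genotypes may therefore look equally blank even though one loses fewer progenitors.

Before excluding survival, stain both with anti-cleaved Dcp-1 (Cell Signaling, Asp216), beginning at 1:200, and add phalloidin to mark the morphogenetic furrow. Examine the wild type first. Dcp-1 can expose a band of apoptotic progenitors immediately ahead of the furrow, but this is not seen in every laboratory and must be checked locally.

On maximum projections of confocal stacks, trace the eye field anterior to the furrow, since including the whole disc dilutes the signal. Use identical settings and one threshold to calculate:

Apoptotic index = Dcp-1-positive pixels in the region ÷ all pixels in the region.

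Genuine signal should almost vanish when *reaper*, *hid* and *grim* are jointly knocked down in progenitors. A mutant index below that verified baseline supports reduced death. If the wild type remains blank, the survival hypothesis remains unresolved.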